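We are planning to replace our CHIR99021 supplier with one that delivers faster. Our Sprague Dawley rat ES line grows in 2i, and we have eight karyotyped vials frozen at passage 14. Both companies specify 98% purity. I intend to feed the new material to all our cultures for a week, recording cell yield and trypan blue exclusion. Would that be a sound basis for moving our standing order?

It wouldn't, and it would put all your growing cells at risk. CHIR99021 from another source can leave half or more of a rat ES culture aneuploid in just three passages without obviously changing growth or death. High stated purity doesn't rule this out. Keep the working cultures in your present product and use the week as follows.

First, set aside enough proven inhibitor for those cultures and a control, and keep unexposed vials frozen. Write down the euploidy your experiments require and how much loss you could tolerate.

Next, thaw one passage 14 vial into two cultures. Give one the old CHIR99021 and the other the new, both at 3 µM with 0.5 µM PD0325901. Handle them identically, passaging every 48 hours at least three times.

Then have a colleague code the slides, and karyotype about 55 metaphases from each culture, noting supplier and lot. Even a good product leaves roughly a sixth to a third of cells aneuploid.

For each culture, calculate the euploid fraction p and its variance, p(1 − p)/n, where n is the number scored. Add the two variances, take the square root and multiply by 1.96. That margin, on either side of the old-minus-new difference, gives an approximate 95% confidence interval. Your sample should usually catch a 25-percentage-point drop, but can miss a smaller one.

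A clear fall means rejecting the new product. Discard the cells grown in it and work from unexposed ones, as it isn't established that they recover. Two poor cultures call for a look at the frozen stock, shared reagents and spread quality. An inconclusive interval calls for another thaw and more metaphases.

Move the standing order only when the new culture reaches your required euploidy and the interval's upper end is below the loss you said you could tolerate.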